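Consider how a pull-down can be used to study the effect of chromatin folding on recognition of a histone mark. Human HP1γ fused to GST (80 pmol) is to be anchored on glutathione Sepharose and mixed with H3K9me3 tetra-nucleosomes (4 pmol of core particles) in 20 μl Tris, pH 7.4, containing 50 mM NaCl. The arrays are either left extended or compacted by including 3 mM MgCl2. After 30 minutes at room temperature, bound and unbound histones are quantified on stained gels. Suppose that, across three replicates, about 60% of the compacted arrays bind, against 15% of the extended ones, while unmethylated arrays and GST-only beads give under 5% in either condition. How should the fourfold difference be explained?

I start with the amounts: 4 µM HP1γ faces 0.2 µM core particles, or 0.4 µM methylated tails, so the protein is in excess. Moving from 15% to 60% bound changes the bound-to-free ratio from about 0.18 to 1.5. That is roughly an eightfold gain in apparent affinity, or 1.3 kcal/mol, which a better-placed second contact could easily supply.

Could magnesium simply be making the arrays aggregate and sediment with the beads? It can drive array self-association, but tetra-nucleosomes are short and 3 mM is modest. Precipitation would have to account for an extra 45% of the input, and it should also appear with unmethylated arrays and GST-only beads. Both remain under 5%, so I can set that aside.

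I also wonder whether magnesium makes HP1γ multimerise, increasing avidity independently of folding. Those controls would not exclude this, since the binding would still require methylation. But HP1γ already dimerises through its chromoshadow domain, and here it is fused to dimeric GST and anchored densely on beads before meeting the arrays. Magnesium would have to add an eightfold gain to an already multivalent surface, and I see no particular basis for that, as neither dimerisation nor methyl-lysine recognition needs a metal. By contrast, millimolar magnesium strongly screens DNA charge and folds arrays. Compacting them with linker histone in the absence of magnesium would provide an independent check.

I would explain the fourfold difference as compaction enhancing HP1γ recognition of H3K9me3. Most plausibly, folding brings methylated tails on different nucleosomes close enough for the paired chromodomains to engage them together, whereas extended arrays offer weaker, shorter-lived attachment. The pull-down supports binding that depends on methylation and is favoured by compaction, although the exact bridging geometry remains an inference.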